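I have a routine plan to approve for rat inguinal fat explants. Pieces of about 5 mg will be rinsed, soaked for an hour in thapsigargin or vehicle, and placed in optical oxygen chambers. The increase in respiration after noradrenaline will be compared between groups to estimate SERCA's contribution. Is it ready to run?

Taking an increase assumes that the starting value means the same thing in both groups. When an adjustment behaves differently across samples, it leaves a difference of its own. I recall that quartz sensors mislead by similar logic: energy loss is divided by frequency shift to cancel the amount of tethered particles, but the two don't scale together.

Here only one group's starting value includes the drug. Thapsigargin can raise resting respiration without changing the peak in cultured UCP1-knockout brown adipocytes. That is only a suspicion for explants, but it would give false inhibition.

I'll request one change: add the drug in the chamber. We'll measure before it, an hour after it, and at the noradrenaline peak, subtracting no drug-only control. I'll accept dependence only if the rise from the pre-drug reading falls and the tissue stays viable.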